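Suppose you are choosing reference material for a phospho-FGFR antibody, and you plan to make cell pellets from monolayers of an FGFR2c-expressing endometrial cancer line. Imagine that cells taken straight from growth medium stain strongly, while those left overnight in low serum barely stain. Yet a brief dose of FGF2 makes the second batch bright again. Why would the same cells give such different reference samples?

What you are imagining is a real effect, established in one such line in flat culture. Starvation lowers basal receptor phosphorylation, and the cells' own FGF2 falls too. The receptor remains responsive, so adding ligand gives you a lovely positive control that tells you nothing about what you lost overnight.

Why does the signal go? Probably because the cells were stimulating themselves and now lack the FGF2 to do it, although you may instead have taken away an activator in the serum. Comparing media won't separate those explanations.

Labs don't all get the same result, either. Osteosarcoma cells can even release more FGF2 when starved. So test your line. Keep one set in 10% serum and give another 16 hours in 0.5%. Stain both for endogenous FGF2. Treat sister cultures for half an hour with or without 10 ng/mL FGF2, plus vehicle or 300 nM infigratinib, with 5 µg/mL heparin sulphate throughout. Trust only phospho-staining that the inhibitor removes. If starvation dims it, make your basal reference pellets from cells in full serum.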